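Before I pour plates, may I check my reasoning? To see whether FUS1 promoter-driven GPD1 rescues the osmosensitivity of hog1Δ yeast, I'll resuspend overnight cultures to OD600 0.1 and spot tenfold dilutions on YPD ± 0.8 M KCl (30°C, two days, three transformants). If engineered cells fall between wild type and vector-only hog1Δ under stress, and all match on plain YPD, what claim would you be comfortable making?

My first question is whether a mating promoter would be active on these plates. In haploid hog1Δ cells it should be, because Hog1 normally prevents osmotic signalling through Ste11 from spilling into the mating pathway. Without Hog1, high osmolarity induces FUS1, so the construct can supply Gpd1 and raise glycerol production when it is needed.

Next I consider that KCl brings ions as well as osmotic pressure. For this to mislead me, the construct would have to improve growth mainly by relieving potassium toxicity. Yeast tolerates potassium far better than sodium or lithium, and 0.8 M KCl is chiefly an osmotic challenge. Both mutant strains face the same ions, and the difference between them is an enzyme that makes the main compatible solute. A potassium-specific explanation is therefore unlikely. A plate with roughly 1.4 M sorbitol would broaden the claim, but I wouldn't require it.

What else differs between the strains? If the construct is on a plasmid, YPD may permit some loss. That would tend to weaken rescue, however, and could not readily make engineered cells outgrow the vector control. Equal growth on plain YPD also argues against unequal viable inocula or a general growth advantage large enough to shift a tenfold dilution series.

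I would be comfortable saying that FUS1 promoter-driven GPD1 partially rescues the osmosensitivity of hog1Δ cells on 0.8 M KCl, with no detectable growth cost on YPD in this assay. That is consistent with increased glycerol synthesis replacing part of Hog1's function. The spots alone would not show that glycerol rose, or whether stress induction rather than basal expression was responsible, so I would leave those as interpretation. Go ahead and pour the plates.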